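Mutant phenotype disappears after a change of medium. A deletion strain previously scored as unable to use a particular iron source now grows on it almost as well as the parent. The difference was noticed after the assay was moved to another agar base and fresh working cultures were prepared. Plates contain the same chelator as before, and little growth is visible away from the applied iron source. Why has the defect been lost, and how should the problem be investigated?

Suspect the new working cultures and the agar. The low background shows that iron is restricted between spots, but the chelator may no longer be enough at the source. Test the original frozen mutant, the working mutant and the parent on both bases, using one iron preparation.

1. If growth follows the culture, a mix-up or parental contamination is likeliest. Check single colonies by PCR for both the deletion and the intact gene, and restart from verified stock. A pure deletion that still grows suggests a suppressor.
2. If growth follows the agar, its pH or ingredients, such as citrate, may release iron for another uptake route. Match the pH and titrate the chelator, or return to the old base. For transferrin or lactoferrin, choose a level where a known receptor-null mutant fails on that protein and the parent grows well.
3. If both mutant cultures grow on both bases, suspect free iron in the source. Prepare it fresh, desalting it if it is a protein, and try more chelator.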